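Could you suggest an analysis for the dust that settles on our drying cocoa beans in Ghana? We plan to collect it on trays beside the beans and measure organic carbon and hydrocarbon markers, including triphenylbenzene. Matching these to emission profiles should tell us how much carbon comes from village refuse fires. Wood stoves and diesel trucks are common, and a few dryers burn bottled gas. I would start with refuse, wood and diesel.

Include gas too. A natural gas profile is a workable, unverified substitute for bottled gas. In source fits of Kathmandu Valley winter air, omitting gas, only a percent or two of organic carbon, raises the garbage estimate by about half while fit quality barely changes. That may not carry over to cocoa dust, but if it does, your refuse figure would depend heavily on an unnoticed choice. Fit identical data with and without gas, and compare every source. Report both results if they differ beyond model uncertainty, and otherwise report the run containing gas.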